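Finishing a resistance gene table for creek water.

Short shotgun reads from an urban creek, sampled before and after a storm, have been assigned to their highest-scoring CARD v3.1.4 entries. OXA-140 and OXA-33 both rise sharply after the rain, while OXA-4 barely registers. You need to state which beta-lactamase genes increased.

**Likely cause:** One gene is probably feeding all three rows. This release stores partial copies of OXA-4 under the names OXA-33 and OXA-140, so the ranking cannot identify the allele.

**Fix:** Align the hit references with their whole family, and merge entries into the full-length allele that contains them exactly. Do not substitute OXA-1 because it is common. Assemble each sample, confirm that the complete gene distinguishes OXA-4, and recount each read once against it. Without that confirmation, report "OXA-1 family, most likely OXA-4," and name the merged entries.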